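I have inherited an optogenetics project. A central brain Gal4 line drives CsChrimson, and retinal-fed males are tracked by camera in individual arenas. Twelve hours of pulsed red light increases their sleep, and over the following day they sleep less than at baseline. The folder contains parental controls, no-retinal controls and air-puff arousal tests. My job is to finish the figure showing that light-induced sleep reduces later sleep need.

Red light reaches the thorax too, so any ventral nerve cord neurons in this line are being stimulated. They could cause the later decrease even if brain neurons cause the sleep. Nothing in the folder tells me which cells do what.

I need CsChrimson flies with and without tsh-Gal80, plus matching parental controls, all run together with the original sex, retinal food and light schedule. I will image a GFP reporter at fixed settings to confirm that cord expression disappears and the target remains. If the target expresses tsh, this approach is unsuitable.

For stimulation and recovery separately, I will calculate (experimental − baseline) − (control − baseline), then test whether Gal80 changes that value. A lost significance star is insufficient.

Comparable induction without the decrease would mean that the decrease requires tsh-expressing cells, and the figure's claim must go. Weaker induction would be ambiguous, since less sleep could give less rebound. Survival of both phases would only keep homeostasis plausible. I know of little evidence on this with optogenetics, so I won't presume the answer.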